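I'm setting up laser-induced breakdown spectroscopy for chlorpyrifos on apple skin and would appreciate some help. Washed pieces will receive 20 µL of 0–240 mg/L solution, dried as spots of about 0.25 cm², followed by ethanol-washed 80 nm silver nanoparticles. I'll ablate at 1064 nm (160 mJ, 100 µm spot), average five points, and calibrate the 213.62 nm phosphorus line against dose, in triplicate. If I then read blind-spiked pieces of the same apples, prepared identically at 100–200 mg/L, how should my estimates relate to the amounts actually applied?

The phosphorus line cannot tell pesticide from apple, so it helps to compare the amounts. Your unknowns receive 2–4 µg of chlorpyrifos, or 8–16 µg/cm². Chlorpyrifos is about 9% phosphorus, so a 100 µm shot covers roughly 55–110 pg of pesticide phosphorus. If the peel contains roughly 0.1–0.2 mg/g and you ablate 10–50 µm deep, it contributes about 10–80 pg, some of the sampled depth being phosphorus-poor cuticle. The blank may therefore show a real peak, and the silver may enhance it. Washed nanoparticles should add little unless they carry a phosphorus-containing stabilizer.

However, your standards and unknowns share the same apples and nanoparticle treatment, so that background goes into the intercept. To spoil the estimates, it would have to vary between pieces by an amount comparable to the pesticide signal. A 30% variation would correspond to roughly 5–45 mg/L, which adds scatter without a consistent bias.

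Uneven drying is probably the larger source of error. Five shots sample only about 0.16% of the deposit, and both the poorly soluble pesticide and the silver can collect in rings or patches. Using the same spread of fresh positions on every piece makes the average sampling bias common to standards and unknowns, although individual readings will still vary. Saturation is less of a concern, since so little phosphorus is unlikely to self-absorb severely and your calibration would reveal any curvature.

Your estimates should therefore track the applied amounts approximately one to one, scattering on either side, with errors of perhaps 10–25% as a rough expectation. You should distinguish 100 from 200 mg/L, though probably not closely spaced doses. Fit the intercept using nanoparticle-treated zero-dose pieces, and multiply the estimated mg/L by 0.02 to obtain micrograms applied. That agreement would hold for these apples and this preparation, while other fruit would need its own calibration.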